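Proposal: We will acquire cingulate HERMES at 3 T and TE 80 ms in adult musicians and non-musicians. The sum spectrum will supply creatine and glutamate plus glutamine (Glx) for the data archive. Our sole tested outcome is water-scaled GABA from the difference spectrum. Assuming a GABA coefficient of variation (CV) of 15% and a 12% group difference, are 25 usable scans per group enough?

Review: One listed quantity is a weakened signal fitted among overlapping neighbours. Such estimates can pick up scatter, probably because the fit struggles to divide the signal, and a study that tests them then needs more people. In adults, sum-spectrum Glx can vary more than GABA-difference Glx and follow linewidth, and neither reliably ranks people as short-TE PRESS does, even rescaled. Labs' results are mixed, so anyone later testing the archived Glx should check it against PRESS.

Your hypothesis, however, concerns only GABA. The archived Glx could be very noisy without changing any term in your calculation. For 80% power at two-sided α = 0.05, you need about 16 × (15/12)², or 25 per group. Recruit as proposed.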